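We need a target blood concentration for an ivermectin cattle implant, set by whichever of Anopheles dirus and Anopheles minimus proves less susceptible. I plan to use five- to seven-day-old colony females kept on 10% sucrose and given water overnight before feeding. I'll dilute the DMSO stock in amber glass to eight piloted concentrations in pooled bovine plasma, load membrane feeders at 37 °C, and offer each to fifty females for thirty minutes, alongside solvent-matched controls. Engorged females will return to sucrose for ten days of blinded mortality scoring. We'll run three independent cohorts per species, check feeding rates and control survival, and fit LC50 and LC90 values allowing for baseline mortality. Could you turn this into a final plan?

Most of your design should work as written. DMSO can affect feeding and survival, but matching it across all doses and controls covers that. Amber glass limits both light damage and adsorption during dilution. Sucrose blunts appetite, which the night on water addresses, and any toxicity from the anticoagulant should appear in control survival.

The plasma deserves more thought, because it brings the donors' treatment history with it. Cattle commonly receive ivermectin or related persistent dewormers, and one treated animal can contaminate a pool. Heavy residues would kill your controls, but modest ones could pass as baseline mortality while adding to every dose, making the required concentration look too low.

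Plasma also determines what kind of meal the mosquito takes. Anophelines generally accept it, and your feeding rates will reveal refusal. However, on blood they can concentrate red cells while expelling fluid, so the drug retained and the course of digestion may differ. Ivermectin also favors the plasma fraction, so plasma and whole-blood concentrations are not interchangeable. I am unsure how far the lethal concentrations would shift, but the shift could differ between species, and plasma-fed controls cannot reveal it.

For the final plan, replace the plasma with fresh defibrinated blood from cattle with no history of antiparasitic treatment. Measure ivermectin in plasma-equivalent supernatant spun from each dosed meal, so that your target can be compared with the implant's plasma profile. Keep the eight concentrations, fifty females per dose, solvent controls, thirty-minute feeds at 37 °C and ten days of blinded scoring across three cohorts per species. Fit the curves allowing for baseline mortality and cohort, and take the higher of the two species' LC90 values, reported with its confidence interval, as the level the implant must sustain.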